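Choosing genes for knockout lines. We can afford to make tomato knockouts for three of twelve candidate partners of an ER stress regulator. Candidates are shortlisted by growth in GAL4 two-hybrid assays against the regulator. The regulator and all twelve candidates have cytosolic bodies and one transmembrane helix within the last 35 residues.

1. Base the shortlist on full-length proteins with N-terminal GAL4 fusions, in both orientations. Tail-anchored proteins can interact selectively here with their anchors intact.
2. Test versions ending before the helix alongside them, and check expression. Deletion can erase binding signals, so never reject a candidate on truncations alone.
3. Include empty vectors and an unrelated tail-anchored ER protein to expose autoactivation and sticky helices.
4. Confirm selective positives by co-localization and co-immunoprecipitation before making lines. Treat negatives as unresolved, because this approach has been tested on few protein families.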